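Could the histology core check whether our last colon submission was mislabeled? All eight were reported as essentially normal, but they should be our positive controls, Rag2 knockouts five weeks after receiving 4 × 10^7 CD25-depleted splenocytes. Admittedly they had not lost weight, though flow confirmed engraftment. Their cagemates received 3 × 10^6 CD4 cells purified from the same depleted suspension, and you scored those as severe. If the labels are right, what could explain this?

We can check the blocks and slides against your submission, but the labels are probably right, since normal histology matches their stable weights. Severe disease in cagemates also shows that the flora and donor CD4 cells can cause colitis, which points to the inoculum.

1. Most likely, the large graft restored regulation. Your 4 × 10^7 splenocytes contain roughly 6 million conventional CD4 cells, plus B cells and the CD25-negative Foxp3+ cells that depletion spares. With a pool that large, B cells help enough conventional cells become Tregs to prevent colitis alongside the residual Foxp3+ cells. The cagemates got half as many CD4 cells and essentially no B cells.
2. Disease may simply be slower, though depleted splenocytes usually cause it by five weeks at a suitable dose. Follow any remaining mice to weeks eight to ten.
3. We could have missed patchy lesions, though that is unlikely in all eight. Deeper levels and any remaining proximal and distal colon would settle it.

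The quickest biological check is to compare Foxp3+ frequencies among CD4 cells in both groups. If your flow panel lacked Foxp3, ask us for CD3 and Foxp3 staining on the existing blocks. A higher Treg proportion in the healthy mice would favor regulation.

For your next positive controls, use the 3 × 10^6 purified CD4 cells that worked, or 4 × 10^5 sorted CD45RB-high CD4 cells. If you need splenocytes, halve the dose to 2 × 10^7 and pilot it beside your current one, since the threshold may shift with flora and depletion efficiency.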